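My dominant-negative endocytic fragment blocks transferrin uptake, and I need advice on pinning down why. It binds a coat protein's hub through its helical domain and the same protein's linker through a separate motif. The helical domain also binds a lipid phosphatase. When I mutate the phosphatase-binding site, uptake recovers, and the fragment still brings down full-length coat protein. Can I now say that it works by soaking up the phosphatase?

The untouched linker contact could produce that band even if your mutation also destroyed hub binding. Using the exact fragments from the uptake assay, compare wild-type and mutant binding to intact, linker-deleted and hub-deleted coat protein at matched expression. Wild type must bind each for the comparison to count. If only wild type recovers the linker-deleted protein, report that inhibition may require hub binding, phosphatase binding or both. If both coat contacts survive, you can implicate the phosphatase, although sequestration would still need its own test.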